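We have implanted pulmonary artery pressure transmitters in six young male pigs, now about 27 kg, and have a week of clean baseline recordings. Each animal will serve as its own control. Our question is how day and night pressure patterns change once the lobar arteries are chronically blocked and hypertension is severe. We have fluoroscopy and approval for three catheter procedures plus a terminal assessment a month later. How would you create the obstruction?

Most people would begin with repeated injections of autologous clot or microspheres. Your transmitters would probably show spikes that settle below 40 mmHg, because clot lyses and spheres scatter into small vessels. Adding short bits of suture is unlikely to fix that.

Use sterile size 0 silk cut to 15 cm. At this length it stays in the main and lobar arteries, apparently by tangling, and acquires a fibrin coat. You need no carrier clot, beads, ligation or nitric oxide synthase inhibitor.

Have 30 strands ready for each procedure, of which you will usually need 15–30. Under anesthesia, maintain normal carbon dioxide on room air. Guide a long 6 Fr sheath into the target artery, keeping clear of the implant, and replace the valve with a Y-connector carrying a fine pressure catheter. Put one strand in a 10 mL syringe of saline, flush hard, read the pressure and repeat. Allow about an hour.

Space the procedures a week apart:

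1. Embolize the left side until mean pulmonary pressure passes 40 mmHg.
2. Embolize the right side, beyond the early cranial lobe branch so that it stays open, until pressure passes 45 mmHg.
3. Return to the left until pressure passes 50 mmHg.

Quit sooner whenever cardiac output drops, mean systemic pressure goes under 60 mmHg or contrast shows total occlusion. Even so, you could lose one or two of six pigs to acute right ventricular failure.

Four weeks later, look for a mean near 50 mmHg under the same ventilation. Subtract left ventricular end-diastolic pressure and divide by cardiac output to obtain resistance, since wedging is unreliable. Check plug position by angiography and necropsy, especially if pressure disappoints.

Experience with this approach is narrow, and awake values may differ, so compare transmitter and catheter readings in your first pig. Your recordings will describe compensated overload, with some inflammation from the silk.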